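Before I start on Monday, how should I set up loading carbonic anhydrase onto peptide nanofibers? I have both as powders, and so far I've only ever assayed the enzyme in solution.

Make and wash the fibers first, then adsorb the enzyme. This spares it the assembly conditions and leftover unassembled peptide, which can inhibit some enzymes that tolerate finished fibers.

- Assemble the peptide by its usual method at about 5 mg/mL for one to three days, so start before Monday if possible. Check the pH, since residual TFA acidifies it.
- Pellet the fibers, remove the supernatant and resuspend in fresh buffer. Carbonic anhydrase may tolerate free peptide, which you can check by adding that supernatant to an assay.
- Dissolve the enzyme at 1 mg/mL in 20 mM HEPES, pH 7.5, and confirm the concentration at 280 nm.
- Mix 200 microliter samples containing 1 mg/mL fibers and 20, 50 or 100 micrograms/mL enzyme. Rotate for an hour at room temperature, alongside enzyme-only and fiber-only controls.
- Spin at about 16,000 g for 15 minutes, wash twice and resuspend. Keep every supernatant, and mark where the pellet should be.
- Assay the input, supernatants and solids, so you can distinguish unbound enzyme from lost activity.

Your usual assay should work if you keep the fibers suspended and subtract their blank. With nitrophenyl acetate, acetazolamide at about 10 micromolar confirms that the signal comes from the enzyme. Avoid EDTA and other chelators as a precaution for the zinc.

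If binding is poor, shift the pH within about 6.5 to 8.5 to favor opposite charges, or entrap the enzyme during assembly, provided freshly dissolved peptide doesn't inhibit it. If the fibers won't pellet, use an ultracentrifuge or collect them on a spin filter that passes free enzyme.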